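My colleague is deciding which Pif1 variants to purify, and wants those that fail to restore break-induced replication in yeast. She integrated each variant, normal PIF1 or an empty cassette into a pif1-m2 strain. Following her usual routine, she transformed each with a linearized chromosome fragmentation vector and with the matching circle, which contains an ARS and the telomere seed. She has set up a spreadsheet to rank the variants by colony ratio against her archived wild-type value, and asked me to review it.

Dividing by the matching circle assumes that it reports competence equally in every genotype, but a seed-bearing circle can yield no transformants in pif1-m2. An inactive variant might therefore lose colonies from both plates. Its ratio would be undefined, or inflated enough to resemble rescue, and she would pass over a protein she wanted.

The ranking should wait for a repeat with a CEN/ARS plasmid that has the same marker and no telomeric DNA. Heavier plating is no dependable remedy. She should give portions of each competent preparation 100 ng of that plasmid or of linear vector, correct the counts for the fractions plated, and divide linear by control. After at least three independent experiments, she can rank the variants between the empty cassette and normal PIF1.

Wild type must be repeated too. Her archived value has a different denominator, and a more efficient control lowers every ratio.

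The incompatibility was seen with one vector in S288C, and its mechanism is unproven. Piloting both circles in her variants will show whether their relative yields change with genotype.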